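When can the part of a specimen that we keep speak for the whole?

Biochemists enrich the tissue protein versican on a column that grips its charged sugar chains. Fragments cut from one end lack these chains and emerge before the fraction that is usually collected. That end consequently seems scarcer than it is in the original extract.

Anatomists flatten retinas to count their neurons, losing some of the margin during dissection. Because cells are thinly spread there, the surviving tissue gives too high a density and too low a total. In each case, what is lost differs systematically from what is kept.

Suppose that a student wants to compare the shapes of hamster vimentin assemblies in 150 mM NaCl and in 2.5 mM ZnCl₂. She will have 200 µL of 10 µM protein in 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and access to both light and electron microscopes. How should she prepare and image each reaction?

Her two products may survive handling unequally. An electron microscope grid, like the column, retains what binds, while blotting and washing, like dissection, remove material unseen. The analogy cannot say which product will suffer; that has to be known. NaCl gives 10 nm filaments that stain well. Zinc gives far larger bundles, yet its grids carry little except irregular scraps, even after fixation. Poor retention is the probable, though untested, reason. Grids alone would tell her that zinc barely works.

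She should use negative staining for the NaCl filaments, which light cannot resolve, and spare the zinc product any transfer. On a slide, she mixes 5 µL of protein with 5 µL of 5 mM ZnCl₂, adds a coverslip, and allows 15 minutes at room temperature without drying. She surveys it unwashed by differential interference contrast, beside a zinc-only blank. Finally, she repeats with FITC-labelled and unlabelled vimentin at 1:4, checking that the fibres fluoresce.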